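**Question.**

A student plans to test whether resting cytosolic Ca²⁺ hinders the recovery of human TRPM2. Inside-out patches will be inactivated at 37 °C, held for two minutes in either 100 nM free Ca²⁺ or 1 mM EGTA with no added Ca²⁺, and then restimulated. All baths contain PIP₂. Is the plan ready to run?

**Model answer.** The control is defined by what nobody added. If it already contains an effective dose, adding more reveals little. Thus a bacterial pathway can seem useless to mosquito larvae given a heavy inoculum, probably because the cells arrive carrying ready-made nutrients.

Here EGTA leaves about 1 nM Ca²⁺, apparently enough to trap inactivated human channels. Neither group should recover, and the student would wrongly conclude that Ca²⁺ is irrelevant.

The plan needs a lower reference point. Add a wash of 10 mM CDTA without Mg²⁺ or ADP ribose, giving low picomolar Ca²⁺, at which human channels partly recover. Apply EGTA and then CDTA to one patch for equal times. Recovery only after CDTA would support inhibition by trace Ca²⁺.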